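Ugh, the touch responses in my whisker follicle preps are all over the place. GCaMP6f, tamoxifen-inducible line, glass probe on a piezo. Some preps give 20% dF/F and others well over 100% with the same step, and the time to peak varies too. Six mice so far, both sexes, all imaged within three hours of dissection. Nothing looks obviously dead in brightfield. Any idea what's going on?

My best bet is that the same piezo step is delivering different stimuli to the cells. Merkel cell responses rise steeply with displacement, so a few microns of difference in contact or tissue slack can change both amplitude and timing. These are the causes I'd consider, in order:

1. Probe contact and mounting vary. Pin the follicle at both ends, and standardize the dissection, tip size, angle and distance from the cells. Find zero by advancing in 1 to 2 µm steps until nearby tissue moves, then run a series of increasing steps, 30 to 60 seconds apart.
2. Your baseline fluorescence varies. Resting GCaMP6f is dim, so autofluorescence and uneven induction can badly distort dF/F in large regions. Draw single-cell regions, subtract local background, and keep the tamoxifen dose and interval fixed. This mostly affects amplitude.
3. Cells move out of focus. Suspect this if the signal starts and stops with the probe or some cells dim. Register the movies and anchor the tissue more firmly.
4. Some preps are tired, which brightfield won't reveal. Look for bright resting cells and slow recovery. Perfuse with oxygenated solution at a fixed temperature, and allow the same 20 to 30 minutes of recovery each time.

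Start with your existing movies by plotting response against actual tissue movement beside the cell, resting brightness and time since dissection. Check the frame rate too, since you want at least 20 Hz for time to peak.

On the next prep, repeat one step three times, withdraw, reposition and repeat, then finish with 50 to 70 mM KCl. Responses that change only on repositioning implicate contact. Weak touch with strong KCl responses points to mechanical coupling, while weakness in both suggests health or background.

If the spread persists, compare the displacement giving a half-maximal response, or normalize to KCl, with mouse as your replicate. I wouldn't chase sex differences with six animals.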